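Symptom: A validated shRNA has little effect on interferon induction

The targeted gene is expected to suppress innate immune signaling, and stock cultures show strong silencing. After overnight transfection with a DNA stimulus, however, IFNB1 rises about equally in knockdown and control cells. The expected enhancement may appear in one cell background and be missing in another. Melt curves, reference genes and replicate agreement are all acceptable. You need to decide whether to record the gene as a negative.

**Check first:** Find out whether the knockdown was still present when you lysed the stimulated cells. Poly(dA:dT) can reverse silencing of a transcript, partly or entirely, within 24 hours. Retesting stocks will miss this. So can stimulating only the control line, where the target may never move.

**Diagnosis**

1. Gather RNA from mock and stimulated wells of both lines. Quantify the target, IFNB1 and the reference from each preparation. Do this for every cell background.
2. Compute ΔCq = Cq_target − Cq_reference. Obtain residual expression as R = 2^−(ΔCq_knockdown − ΔCq_control), keeping mock and stimulated wells separate. An R of 0.1 means 90% knockdown, whereas an R of 1 means none.
3. Run a two-way analysis of ΔCq for the target and for IFNB1, and inspect each shRNA-by-stimulus interaction. Graph the four groups with mock controls set to 1 to identify the line that shifted.

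**If R climbs toward 1**

4. Record the experiment as inconclusive. More replicates will not restore the lost contrast. Try several doses and collection times, monitoring target mRNA and protein, and choose conditions that preserve depletion while giving clear induction short of the plateau.
5. Switch to a knockout or an acute inhibitor so that the answer no longer depends on RNA interference. Add an overexpression test, in which a suppressor should weaken induction.

**If the protein stays low from start to finish:** Rebound is not the cause. The response may be saturated, the pathway may bypass the target, another protein may compensate, or the gene may have no effect.

**Before reporting:** Poly(dA:dT) can also signal through RIG-I, so support any STING claim with cGAMP or STING-null cells. Rebound itself has only limited support at the mRNA level, and it has not been shown to restore protein or cause a weak phenotype. Finding it does not demonstrate feedback, because faulty silencing or transfection could also be responsible.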